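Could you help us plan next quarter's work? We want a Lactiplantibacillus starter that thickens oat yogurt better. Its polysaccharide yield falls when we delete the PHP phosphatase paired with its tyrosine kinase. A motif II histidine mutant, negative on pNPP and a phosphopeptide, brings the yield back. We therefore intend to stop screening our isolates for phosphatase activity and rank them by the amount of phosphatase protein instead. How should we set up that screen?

Hold off on the switch, because it assumes that your mutant rescues without catalysis. A PHP enzyme missing that histidine can look dead on both of your substrates and still strip phosphate from its kinase about as completely as wild type, given time. Your cells may be using the very activity you plan to ignore. The evidence for this behavior is slim and does not establish normal rates, but you can check it before committing the quarter.

1. Build a few more mutants, above all an alanine replacement of the catalytic arginine in motif III. Purify them along with wild type and your current mutant.
2. Express the kinase's catalytic domain in Escherichia coli and confirm that it comes out tyrosine-phosphorylated.
3. Combine 5 µg of kinase with 5 µg of each phosphatase in 50 µl at pH 8 with 1 mM manganese chloride. Allow two hours at 37°C. Add no-enzyme and EDTA controls, and adjust pH and metal if wild type performs poorly.
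4. Probe blots for phosphotyrosine and total kinase. Divide the first signal by the second, then by that same ratio from the no-enzyme tube. This is the deciding measurement: accept a mutant as inactive only if its value holds near one.
5. Return an accepted mutant to the deletion strain, beside wild type and empty vector. Measure yield, phosphatase abundance, and kinase phosphorylation, and verify that the mutant folds.

If that mutant cannot restore yield, catalysis probably matters, and you should keep activity in the screen. Compare isolates' enzymes on the kinase using short reactions and less phosphatase, since long reactions hide rate differences.

If it restores yield while the kinase stays hyperphosphorylated, screening by abundance becomes reasonable. In either case, confirm on a few isolates that your chosen measure tracks thickness, because needing a function does not mean that more of it gives more polymer.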